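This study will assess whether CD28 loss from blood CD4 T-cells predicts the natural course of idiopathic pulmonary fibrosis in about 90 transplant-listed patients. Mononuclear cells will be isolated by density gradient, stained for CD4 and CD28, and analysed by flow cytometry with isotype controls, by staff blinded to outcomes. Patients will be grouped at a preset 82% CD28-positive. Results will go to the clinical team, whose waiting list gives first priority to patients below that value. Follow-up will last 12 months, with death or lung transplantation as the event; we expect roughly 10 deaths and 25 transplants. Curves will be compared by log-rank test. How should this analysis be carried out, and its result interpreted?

Kaplan–Meier curves and a log-rank test will show which group reaches death or transplantation sooner, but about 25 of the 35 expected events are transplants, whose timing clinicians control. That might be tolerable if selection reflected only deterioration. Here, however, a result below 82% itself moves a patient up the list. The low group should therefore reach the endpoint sooner even if CD28 loss has no bearing on the disease. Blinding the laboratory staff does not prevent this.

Censoring at transplantation would not rescue the analysis, because it leaves only about ten deaths and preferentially removes low-CD28 patients before they can die. A competing-risks analysis would describe the two outcomes separately, but would still reflect the allocation policy.

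We should therefore withhold CD28 results from the clinical team, allocate organs on standard criteria, and report deaths and transplants separately alongside the composite. If the priority rule stays, worse event-free survival in the low group cannot be interpreted as evidence that CD28 loss predicts the natural course of the disease.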